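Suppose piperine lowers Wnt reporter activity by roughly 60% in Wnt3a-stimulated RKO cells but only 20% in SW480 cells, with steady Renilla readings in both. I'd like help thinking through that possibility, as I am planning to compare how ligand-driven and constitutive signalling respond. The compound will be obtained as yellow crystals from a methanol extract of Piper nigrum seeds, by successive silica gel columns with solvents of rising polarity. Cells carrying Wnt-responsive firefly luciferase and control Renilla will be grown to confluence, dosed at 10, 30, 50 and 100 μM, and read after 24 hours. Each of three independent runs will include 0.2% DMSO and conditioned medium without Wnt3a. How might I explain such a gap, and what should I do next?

The two lines drive the reporter from different points. RKO cells have an intact β-catenin destruction complex and need ligand to switch it off. SW480 cells carry truncated APC and accumulate β-catenin without ligand. An inhibitor acting at the receptors, or requiring a working destruction complex, should therefore affect RKO more.

One concern is whether the crystals are really piperine. Pepper contains related amides, but piperine is by far the dominant one, and chromatography followed by crystallisation should enrich it well. A 2% impurity would reach only 2 µM at the top dose, so it would need to be much more potent than piperine to account for the response. That is unlikely, and routine NMR and LC-MS, with a commercial standard, would suffice. Stocks should be protected from light to limit isomerisation.

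General toxicity or direct firefly inhibition also fits poorly. Steady Renilla argues against substantial cell loss, and enzyme inhibition should lower the signal by similar proportions in both lines, so it could plausibly explain only the shared 20%.

The more relevant limitation is that the lines differ in more than APC. Differences in compound exposure, or a β-catenin excess that keeps the SW480 reporter near saturation, could blunt the response to a downstream inhibitor. This limits how precisely the target can be placed, without undermining the observed gap.

The likeliest reading is that piperine inhibits Wnt signalling and that APC loss largely bypasses or overwhelms its effect, provisionally placing its action at or above the destruction complex. The next step is to compare full dose responses within RKO cells activated to similar levels by Wnt3a, CHIR99021 or stabilised β-catenin, alongside a mutant-site reporter, β-catenin blots and AXIN2 mRNA. Inhibition of Wnt3a alone would support upstream action, whereas equal inhibition of all three would indicate a downstream target and a cell-line explanation for the gap.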